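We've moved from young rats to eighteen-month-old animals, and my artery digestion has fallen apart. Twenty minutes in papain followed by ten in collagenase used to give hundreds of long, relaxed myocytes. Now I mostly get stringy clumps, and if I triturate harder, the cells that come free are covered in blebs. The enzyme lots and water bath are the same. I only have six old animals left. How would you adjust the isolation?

I'd lengthen the collagenase step and leave the papain alone. Older arteries have more cross-linked collagen, so the clumps are probably underdigested, and the blebs come from tearing cells out.

Use one rat to compare conditions:

1. Strip the adventitia thoroughly, open the arteries lengthwise and divide 1 to 2 mm pieces among four tubes. Keep spare tissue in cold isolation solution for a second round.
2. Give all four the usual twenty minutes of papain with fresh DTT.
3. Give three tubes 15, 20 or 30 minutes of collagenase in about 100 µM calcium. Give the fourth 15 minutes at double strength.
4. Wash three times in cold, calcium-free solution with 1 mg/ml BSA, rest for ten minutes, then make five to ten gentle passes with a wide, fire-polished pipette.

Choose the mildest condition that releases long, smooth cells that seal well. Test a fragment every five minutes with later animals too, since old rats vary.

If everything stays stringy, try the spare tissue with about 0.1 to 0.2 mg/ml elastase in the collagenase step. If cells bleb even with gentle handling, cut papain to fifteen minutes. The fallback is to soak tissue in papain without DTT at 4°C overnight, then add DTT and warm briefly before collagenase. Accept a lower yield, since twenty healthy cells will fill a day's patching.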